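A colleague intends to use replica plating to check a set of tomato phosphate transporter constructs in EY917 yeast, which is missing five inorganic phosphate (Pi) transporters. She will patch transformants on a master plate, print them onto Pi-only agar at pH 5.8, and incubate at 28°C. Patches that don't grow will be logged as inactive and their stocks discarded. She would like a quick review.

Yeast that shows no rescue on Pi alone can nonetheless outgrow an empty-vector control on Pi plus 1 mM glycerol-3-phosphate (G3P). The plate evidence amounts to eyeballed growth for one protein, EgPT8, but extra prints are cheap compared with discarding a useful construct.

She should print onto three agars, containing Pi, Pi with 1 mM G3P, and G3P only. Each needs vector and known-transporter patches, with readings on days three and six. Because velvet transfers uneven amounts, she should also spot any apparent failures on all three. For that, she should grow cells selectively with 1 mM G3P to OD600 1, withhold phosphate for 4 hours, and make tenfold dilutions from OD600 0.5. On Pi alone, the known transporter should grow while the vector fails.

An advantage boosted by Pi could mean weak transport and should go to a tracer assay. One that is the same without Pi leaves the substrate open. I would approve the plan with these additions, discarding only constructs that never beat the vector while the controls behave.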